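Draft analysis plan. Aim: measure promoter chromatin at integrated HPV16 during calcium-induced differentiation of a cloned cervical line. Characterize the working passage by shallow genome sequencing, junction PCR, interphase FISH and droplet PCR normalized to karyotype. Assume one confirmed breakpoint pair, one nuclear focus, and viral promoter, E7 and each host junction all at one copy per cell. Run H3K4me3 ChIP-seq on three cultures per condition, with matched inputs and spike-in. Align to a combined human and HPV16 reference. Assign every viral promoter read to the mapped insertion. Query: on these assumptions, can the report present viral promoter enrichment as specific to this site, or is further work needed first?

A short read from inside the viral promoter carries no address, so assigning it depends on whether any other template exists. Tandem copies would raise promoter or E7 counts above the junction counts, and a separate promoter fragment would raise the promoter count alone. Everything is at one copy per cell, with one breakpoint pair and one focus, so I can dismiss both, along with any substantial episome population. Characterizing the working passage also makes drift a small concern.

Could the cells make new templates during the calcium treatment? Differentiation can drive HPV genome amplification, which requires E1, E2 and a viral origin. Episomal amplification also needs an episome to start from, and this cloned line shows no sign of one. Integration commonly disrupts E1 or E2 expression as well. Even if both proteins were made and the integrated origin fired, the extra DNA would derive from this same insertion, and the matched input for each condition would register the change in abundance. I would have to suppose a hidden reservoir and very large amplification to get a competing source, and nothing here points that way.

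Differentiating cells may also change their global H3K4me3 levels and become harder to shear. The spike-in and matched inputs address those effects reasonably well, and neither effect changes where a viral read came from. A neighbouring host promoter could spread its mark into the insertion, but that would still be chromatin at this site. Cross-mapping from human sequence should be negligible with the combined reference.

On these assumptions, I am confident that the report can present viral promoter enrichment as specific to the mapped insertion, stating that the assignment rests on the single-copy characterization. The plan can go ahead as written, with no further work first.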